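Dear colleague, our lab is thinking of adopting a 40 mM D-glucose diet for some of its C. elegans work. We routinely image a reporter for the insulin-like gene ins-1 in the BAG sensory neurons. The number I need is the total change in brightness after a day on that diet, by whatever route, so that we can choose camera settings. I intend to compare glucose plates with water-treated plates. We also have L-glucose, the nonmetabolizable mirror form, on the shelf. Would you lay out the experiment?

The usual comparison of glucose with water has one weakness, which is that it lumps the effect of added osmolarity together with everything else the sugar does. That matters when someone wants to separate the two, and L-glucose alone will not separate them for your reporter. In worm BAG neurons, a day on 40 mM L-glucose lowers the ins-1 signal, as D-glucose does, while the same concentration of sorbitol does not. A claim about osmolarity therefore calls for water, both glucoses and sorbitol in parallel.

You, however, want the total change. Your camera has to accommodate it whatever its cause, so there is nothing to subtract and your two conditions are right.

1. Prepare a sterile 1 M D-glucose stock and one batch of 10 mL plates.
2. Spread 400 µL of stock on half of the plates, giving about 40 mM. Spread 400 µL of water on the rest.
3. Let the plates dry for 24 hours, seed them with E. coli OP50 as food, and leave them for two nights at room temperature.
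4. Transfer mid-fourth-stage larvae to both sets and keep them at 20°C for 24 hours.
5. Image both groups in one session with identical settings. Expect the glucose group to be dimmer, so set the exposure to avoid saturating the water group.
6. Measure BAG fluorescence in each animal, correcting for local image background as you normally do.
7. Repeat on independent days, and calculate the ratio of mean glucose signal to mean water signal with a confidence interval.

Record that ratio as the overall effect of the diet, and choose settings that keep both groups within the camera's range. Leave the L-glucose on the shelf and run the comparison you proposed.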